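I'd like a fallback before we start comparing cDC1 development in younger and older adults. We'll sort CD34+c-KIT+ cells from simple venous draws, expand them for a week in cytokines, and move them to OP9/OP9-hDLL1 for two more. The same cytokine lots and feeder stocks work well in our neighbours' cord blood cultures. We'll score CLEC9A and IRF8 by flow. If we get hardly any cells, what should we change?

The usual suspects would be dead cytokines or tired feeders, but your neighbours' cultures clear both. What their success can't tell you is whether the method suits progenitors of another origin. Sound reagents can still add up to an insufficient environment when the cells have requirements that the original users never had to meet.

A simple draw gives you non-mobilized progenitors, and both of your stages are doubtful for them. They can fail to multiply without feeders, and OP9-only stroma can support them poorly. You might then take a culture limitation for a loss of developmental potential in adulthood, with too few cells to compare your age groups.

Change both stages. Omit the cytokine-only week, and replace parental OP9 with human bone marrow mesenchymal stromal cells (MSCs), which presumably promote growth while OP9-hDLL1 provides the Notch signal. Irradiate the MSCs at 16 Gy and OP9-hDLL1 at 30 Gy, and seed 2,250 and 750 respectively per round-bottom well. Add 1,000 progenitors a day later, with FLT3L at 100 ng/mL and low-dose SCF, TPO, GM-CSF, IL-7 and M-CSF. Expansion can approach 100-fold, with about tenfold more live cells than on OP9/OP9-hDLL1 and a greater proportion cDC1-like.

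The record across labs is mixed, and serum-free OP9 culture can also work. Test both feeder mixes on a few donors, counting CLEC9A+IRF8+SIRPα− cells per progenitor, before committing the cohort.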